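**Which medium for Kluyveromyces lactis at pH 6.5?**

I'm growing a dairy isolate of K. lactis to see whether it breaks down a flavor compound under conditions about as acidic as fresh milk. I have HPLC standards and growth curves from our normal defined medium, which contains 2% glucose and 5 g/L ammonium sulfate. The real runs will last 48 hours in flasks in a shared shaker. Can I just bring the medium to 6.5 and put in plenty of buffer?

**Best answer**

Change the nitrogen first, to 2.5 g/L ammonium sulfate plus 2.5 g/L urea. Yeast acidify their surroundings as they use ammonium, whereas growth on urea nudges pH up, so the pair removes much of the drift. Keep both, because urea alone can badly slow some yeasts, notably S. cerevisiae.

I wouldn't use plenty of buffer. At neutral pH, as little as 35 mM or so of citrate-phosphate can leave yeast in a long lag. With mixed nitrogen, you only need 14.2 mL of 1 M Na₂HPO₄ and 2.9 mL of 1 M citric acid per liter. Those amounts are interpolated, so check the finished medium and trim it to 6.5 with either stock.

Keep your glucose and supplements, and use 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate. Filter everything, as autoclaving breaks down urea.

You should lose no more than roughly half a unit. Evidence in K. lactis is limited to one lab strain, so run your isolate beside your old medium, comparing growth curves and sampling pH early, midway and at harvest. If the lag stretches, cut the buffer.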